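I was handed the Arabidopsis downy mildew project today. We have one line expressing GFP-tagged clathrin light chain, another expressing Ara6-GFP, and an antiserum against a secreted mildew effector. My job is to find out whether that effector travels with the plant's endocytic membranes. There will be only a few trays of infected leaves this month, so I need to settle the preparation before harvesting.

My first thought is that coated vesicles are tiny, so I should collect them at 100,000 × g. But what will my beads actually catch? They bind any accessible GFP, and plant clathrin lingers as far as the early endosome. Ara6 sits on endosomes too. Much of what I want could therefore sediment in a 30,000 × g spin that I would otherwise regard as cleanup.

That pellet will be my main sample. I will grind without detergent, remove debris, spin at 30,000 × g, and gently resuspend the pellet for anti-GFP capture, still without detergent. The supernatant will go on to 100,000 × g for a secondary capture.

Could I save effort by blotting the crude pellets and picking one? No, because both may contain bait and effector, with the effector in the faster one riding on unrelated vesicles.

I am borrowing a qualitative finding from another host and pathogen, so I must check it here. For equal leaf weights, I will compare eluted effector, both outright and divided by captured bait.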